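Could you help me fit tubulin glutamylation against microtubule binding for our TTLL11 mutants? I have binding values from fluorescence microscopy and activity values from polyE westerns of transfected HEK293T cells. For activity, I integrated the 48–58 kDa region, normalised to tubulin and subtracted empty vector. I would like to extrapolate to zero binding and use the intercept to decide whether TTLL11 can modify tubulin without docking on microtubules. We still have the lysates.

Remeasure activity before fitting, because your box could create a positive intercept by itself. In HEK293T cells, polyE also detects an unidentified TTLL11 substrate between α- and β-tubulin, and binding mutants go on modifying it. Empty vector lacks this enzyme-driven signal and cannot cancel it.

If that band supplies a fraction f of the wild-type signal and stays constant, true activity r reads as f + (1 − f)r. A mutant with no activity on tubulin would land at f, mimicking the very effect you are seeking.

1. Run your mutants beside wild type, empty vector, catalytically dead E441G and binding-defective I594W. Check that enzyme expression is comparable, and choose a linear load from a wild-type dilution series.
2. Use a 10% gel containing 74:1 acrylamide:bis, 375 mM Tris at pH 9 and 0.1% SDS of a tubulin-separating grade, such as Sigma L5750. Start at 150 V for 80 minutes in 50 mM Tris, 384 mM glycine and 0.1% SDS.
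3. Probe with polyE, and identify α and β with their own antibodies, ideally in a second channel. This is the decisive step, since simply moving one band down from α can select the wrong protein.
4. Box α, the middle band and β individually. If they touch, load less or run longer. I594W should keep the middle band and lose tubulin signal. Otherwise, revisit your assignments.
5. Use β, because α is mostly tyrosinated here and is a poor substrate. With R equal to β polyE over total tubulin, calculate (R_mutant − R_empty)/(R_wild-type − R_empty).
6. Fit those values against binding, give the intercept with its uncertainty and plot the middle band separately.

The middle band is known only from qualitative overexpression blots, so estimate f from your own membrane. If a positive intercept survives, test its meaning with purified enzyme, comparing microtubules with unpolymerised tubulin.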